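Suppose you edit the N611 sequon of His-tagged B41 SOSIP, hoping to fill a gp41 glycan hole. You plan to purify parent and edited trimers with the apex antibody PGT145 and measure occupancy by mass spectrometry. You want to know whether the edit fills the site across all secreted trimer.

**Does distance from the apex make N611 safe to interpret?**
No. In BG505, it reads over 20% higher after PGT145 purification than after tag purification. B41 might share that behavior.

**What should you add?**
Split each construct's harvest between PGT145 and Ni-NTA plus size exclusion. Compare site by site, confirming gaps in another harvest.

**Which result counts?**
For a PGT145-purified product, its own value counts. For secretion, report both by route, as the tag isn't necessarily more reliable. Declare the hole filled only if both show the edited site full.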